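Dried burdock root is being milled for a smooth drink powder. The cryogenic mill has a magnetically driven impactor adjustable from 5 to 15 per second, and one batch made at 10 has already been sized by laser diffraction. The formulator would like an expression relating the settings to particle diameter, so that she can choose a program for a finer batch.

Let f be rate, t time and E the useful energy per blow. Grinding work is then proportional to f × t × E. Counting impacts treats E as constant, which favors maximum f. However, if the field reverses before the impactor arrives, E falls, and blows too weak to fracture particles accomplish little however large t becomes. This mechanism is unconfirmed, but diameter can roughly double beyond the best rate. Therefore, measure instead of extrapolating. Fix time and load, size powders made at 8, 10, 12 and 15, and tune t only at the finest rate.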